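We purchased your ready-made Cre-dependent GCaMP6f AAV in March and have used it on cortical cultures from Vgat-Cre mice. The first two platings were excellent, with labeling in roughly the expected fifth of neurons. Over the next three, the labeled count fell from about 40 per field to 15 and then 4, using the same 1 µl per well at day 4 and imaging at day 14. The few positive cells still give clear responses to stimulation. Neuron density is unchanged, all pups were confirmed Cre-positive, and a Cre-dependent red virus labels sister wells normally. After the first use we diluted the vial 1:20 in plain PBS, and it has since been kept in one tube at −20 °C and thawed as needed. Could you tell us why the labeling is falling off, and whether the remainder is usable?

The virus has most likely lost titer through dilution and repeated thawing. In plain PBS, dilute AAV sticks to the tube, and each thaw from −20 °C costs more. Your red virus control shows that the cultures and Cre are fine.

We wouldn't use the remainder for experiments. Labeling is down tenfold, and although 10 µl per well might serve for a pilot, the dose would be unreliable.

With a fresh vial:

- Store undiluted, single-use aliquots of 5 to 10 µl in low-binding tubes at −80 °C.
- Dilute just before use in culture medium or PBS with 0.001% Pluronic F-68.
- Keep any thawed stock at 4 °C for up to a week rather than refreezing.
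- Test half, equal and double your original dose, with one well of old stock to confirm the loss.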